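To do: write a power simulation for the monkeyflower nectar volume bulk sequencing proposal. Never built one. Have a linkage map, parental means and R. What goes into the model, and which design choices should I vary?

I'll simulate the whole experiment, from cross to read counts, and define power as the fraction of runs that detect a planted QTL. The main missing input is variance, since parental means alone don't give heritability. I need individual nectar measurements from parents or F1s, ideally with several flowers per plant. Until then, I'll try heritabilities of 0.2, 0.4 and 0.6.

For genotypes, I can give my map to sim.cross in R/qtl and generate F2s. I'll place a focal QTL at random, explaining 2, 5, 10 or 20% of phenotypic variance, add smaller background loci of both signs, and check that the effects are compatible with the parental difference. Both additive and dominant cases belong in there. Nectar volume is usually skewed, so I'll work on a log scale, with separate plant and flower noise.

Each run then ranks plants, takes the tails, calculates bulk allele frequencies with about 20% variation in DNA contribution, and draws depths with rnbinom and allele counts with rbinom. I'll analyse these as I would real data, using the smoothed frequency difference or signed G prime. Each design gets its own threshold, the 95th percentile of genome-wide absolute maxima from 1,000 runs without QTL.

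The choices to vary are population size (200, 500, 1,000), tail fraction (5, 10, 20, 30%), depth per bulk (30, 60, 100) and flowers per plant (one, three, five). I'll start from 500 plants, 20% tails, 60-fold depth and three flowers, changing one at a time with 500 runs each, and record power, peak location error and cost. More plants and flowers will probably buy more than extra depth.

I'll also try two extra generations of unselected intercrossing, using the simcross package. Linked QTL with opposite effects partly cancel in an F2, so extra meioses can improve detection as well as location. That won't hold for every trait, so I'll check the gain with and without an opposing QTL 5 to 20 cM away before budgeting the time.

As a check, a huge QTL should nearly always be found, and fresh null runs should give about 5% false positives. The proposal needs one figure of power against population size by effect, and a sentence naming the smallest QTL detectable with 80% power.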